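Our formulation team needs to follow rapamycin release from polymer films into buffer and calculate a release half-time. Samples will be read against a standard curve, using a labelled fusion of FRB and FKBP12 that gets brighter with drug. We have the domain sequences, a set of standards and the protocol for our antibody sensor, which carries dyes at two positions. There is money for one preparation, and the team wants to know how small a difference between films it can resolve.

1. Build the sensor with a single N-terminal ATTO520, followed by FRB and then FKBP12. Quenching needs contact, and this order places four tryptophans near the dye instead of one.
2. Omit the antibody protocol's second label. A linker dye can add quenching that rapamycin does not relieve, flattening the standard curve and blurring differences between films.
3. Estimate concentration uncertainty by dividing the standard deviation of replicate readings by the curve's local slope. Plan for roughly 1.5-fold brightening at best, and confirm it in your release buffer before promising any resolution.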